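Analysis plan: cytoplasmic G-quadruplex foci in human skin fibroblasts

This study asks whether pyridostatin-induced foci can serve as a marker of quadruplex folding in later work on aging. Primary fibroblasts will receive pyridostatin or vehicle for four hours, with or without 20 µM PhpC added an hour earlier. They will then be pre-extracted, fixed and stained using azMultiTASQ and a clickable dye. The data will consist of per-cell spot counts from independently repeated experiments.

The primary outcome will be R = (PL/P)/(L/V), where V, L, P and PL are an experiment's mean counts for vehicle, ligand, PhpC and both agents. This expresses each pyridostatin response relative to its own starting level.

We will not base conclusions on PL versus L. PhpC by itself may raise cytoplasmic counts severalfold in this preparation, leaving PL high even when the ligand's contribution has shrunk. Because that expectation rests on limited work in cancer cells, P/V will be estimated and presented separately.

Detection thresholds will be locked within experiments. Nuclear counts, excluding nucleoli, will be analyzed as a secondary outcome. Log R will be compared with zero, with the experiment as the unit of replication.

We will conclude that the response is suppressed only if L/V is clearly greater than one, R is below one, and the increment PL − P is smaller than L − V. Images must also show that crowding has not capped the counts. Failure to distinguish PL from P statistically will not be treated as proof.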